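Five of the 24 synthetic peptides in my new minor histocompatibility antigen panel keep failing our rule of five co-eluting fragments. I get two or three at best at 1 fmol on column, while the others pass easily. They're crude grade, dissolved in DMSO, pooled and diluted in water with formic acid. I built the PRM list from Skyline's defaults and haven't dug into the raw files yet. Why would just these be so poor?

I'd suspect the Skyline defaults first, since they suit tryptic peptides and favour 2+ precursors and singly charged y ions. In order of likelihood:

1. You're extracting the wrong fragments. HLA peptides without a C-terminal Lys or Arg often give mainly b ions. Enable b and y ions at charges 1 and 2 across the whole series and reimport, which needs no new run.
2. You're targeting the wrong precursor. Basic peptides may be mostly 3+, and those without basic residues 1+. Skyline also defaults to carbamidomethyl Cys, so remove that if you didn't alkylate.
3. They've oxidised, which DMSO encourages. Look for Met at +16 Da and Cys disulfides, then make fresh stocks and reduce any disulfides with TCEP.
4. Much less than 1 fmol is arriving. Hydrophobic peptides stick or precipitate in aqueous acid, and crude material may contain little correct product. Make intermediate dilutions in 30% acetonitrile, and the final one in low-bind vials with carrier digest.

If reimporting doesn't fix it, inject about 100 fmol with full MS1 and unscheduled data-dependent MS2, followed by blanks. That reveals charge states, oxidation and missed retention windows together. A strong precursor with poor fragments needs an NCE series from about 10 to 36, choosing the energy that maximises the fifth strongest fragment. Suspect too much energy especially if the charge exceeds the count of Arg, Lys and His. The spare proton makes the backbone break easily, so a short 3+ ion can give its best five fragments in the mid-teens. If the expected mass is absent, run that stock alone before ordering a purified replacement.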